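A dish rich in cells bearing both pancreatic progenitor markers is easily mistaken for a successful differentiation. Such cells can also express intestinal genes, possibly through altered patterning, and make few insulin-producing descendants. A protocol change must therefore be judged on its final endocrine yield.

Similarly, nerve branches on the flight muscles of ageing mutant flies can keep their length while losing synapses. A membrane stain shows the branches either way, so screening for shrinkage misses the decline. The biology differs, but each measurement leaves out something that function requires.

As an exercise, assess this plan.

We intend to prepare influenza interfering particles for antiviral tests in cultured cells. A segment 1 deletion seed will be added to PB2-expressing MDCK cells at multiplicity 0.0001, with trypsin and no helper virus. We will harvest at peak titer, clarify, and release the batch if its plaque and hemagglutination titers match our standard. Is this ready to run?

For the solution, notice that release depends wholly on signs that stop short of the intended use. Such signs let defective material through. The titers are our identity markers or branch lengths, while suppression is our endocrine yield. We could release a weak batch and then wrongly dismiss the particles as a poor antiviral.

The plan needs revising. Cells that supply PB2 make the interfering segment dispensable, so neither titer has to follow it. At this multiplicity, normal titers can accompany much less interfering RNA and over tenfold weaker suppression, probably because particles without the segment breed more of their kind.

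Screen tenfold steps from 0.1 to 0.0001, with 0.01 as the provisional choice. Measure junction RNA against segments 5 and 8, and base release on reduced plaque output from non-complementing cells challenged at 0.01.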